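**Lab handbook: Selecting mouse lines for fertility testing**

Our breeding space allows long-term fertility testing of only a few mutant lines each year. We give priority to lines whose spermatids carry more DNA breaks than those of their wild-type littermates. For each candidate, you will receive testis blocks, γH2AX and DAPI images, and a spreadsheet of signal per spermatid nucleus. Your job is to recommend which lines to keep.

1. Add an acrosome marker before ranking, because acrosomal binding by anti-γH2AX could masquerade as damage. No-primary and sex-body controls would miss it.
2. Look for overlap in individual confocal slices at each wild-type stage, because this binding is unconfirmed and round-spermatid findings vary between labs.
3. Subtract the blur-dilated acrosome from the nuclear mask only at overlapping stages, since masking elsewhere discards valid signal.
4. Rank lines using matched steps, because normal elongation generates γH2AX.
5. Verify differences with another γH2AX antibody and TUNEL, since dropping a line is costly.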